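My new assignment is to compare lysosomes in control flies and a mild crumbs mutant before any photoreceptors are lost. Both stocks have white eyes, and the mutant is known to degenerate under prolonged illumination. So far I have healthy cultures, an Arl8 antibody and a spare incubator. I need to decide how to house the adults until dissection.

My instinct is to protect them with dim lamps, but this phenotype needs light, so I could create a false negative. Dark nights will provide the protection. I will run five days of 12 hours at 2,100–2,500 lux and 12 hours dark, well within this allele's ten intact days. Since the lowest useful brightness is unknown, I will confirm Arl8 rows in controls and intact mutant rhabdomeres before measuring spot size and intensity. Any other mutant gets its own pilot, because some degenerate even under gentler cycles.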